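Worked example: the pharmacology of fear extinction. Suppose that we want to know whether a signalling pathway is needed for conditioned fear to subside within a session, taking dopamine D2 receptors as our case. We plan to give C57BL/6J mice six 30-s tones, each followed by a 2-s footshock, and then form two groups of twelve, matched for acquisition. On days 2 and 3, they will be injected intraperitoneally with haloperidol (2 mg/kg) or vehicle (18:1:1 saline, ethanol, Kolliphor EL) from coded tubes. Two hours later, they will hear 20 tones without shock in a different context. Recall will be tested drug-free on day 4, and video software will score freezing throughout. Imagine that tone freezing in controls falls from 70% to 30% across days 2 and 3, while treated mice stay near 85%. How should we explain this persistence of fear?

Let's start with what the software measures, which is immobility. Freezing became an index of fear in rodents that move readily when unafraid, so we need our treated mice to have that ability.

Haloperidol at 2 mg/kg blocks most striatal D2 receptors and is well within the cataleptic range for mice. Two hours later, that effect is still strong. To explain our result, it would have to hold an unafraid mouse still for most of a tone, and this dose can readily do so. The software would score that as freezing, and neither coded tubes nor matched acquisition would help.

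So we cannot call the 85% persistent fear. It most likely reflects drug-induced akinesia and catalepsy, with any extinction hidden underneath. We should check immobility before the first tone, expecting it to be high already, and run unshocked mice given haloperidol.

Drug-free day 4 is more informative. Freezing as low as in controls would suggest that extinction occurred unseen. Higher freezing could mean impaired extinction, but also state dependence or immobility conditioned to the context, so we need that day's baseline too. To test within-session extinction, we need a dose or local infusion shown to spare movement.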